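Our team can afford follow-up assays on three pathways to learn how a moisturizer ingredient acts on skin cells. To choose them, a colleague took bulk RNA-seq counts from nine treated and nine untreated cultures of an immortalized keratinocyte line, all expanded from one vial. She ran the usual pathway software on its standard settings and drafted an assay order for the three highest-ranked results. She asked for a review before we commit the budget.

The order should wait until the ranking has been checked. Her run was gene-set enrichment analysis (GSEA) with sample-label permutation, and cultures from a single vial may be too uniform for it.

The software divides each gene's difference in group means by the sum of the two standard deviations. When cultures barely vary, that denominator largely reflects counting noise, which is proportionally smaller for abundant transcripts. A few plentiful, responsive genes can then lift an otherwise unremarkable pathway. Relabeled samples produce no comparable scores, so the pathway appears significant even with nine cultures per arm. We could spend the budget on pathways with no excess of responding genes.

She should begin by fitting dispersions to the raw counts in edgeR, treating values near or under 0.01 as high risk. Next comes the most informative check. Using median-of-ratios normalized counts, she should recompute the signal-to-noise scores, arrange genes from lowest to highest mean count, and draw one boxplot per thousand genes. Some fanning out below a few tens of reads is expected. Fanning that continues up the range shows bias, even at intermediate dispersions.

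If the spread levels off and dispersions are mainly over 0.1, her original method can stand. If bias appears, she should rebuild the shortlist with preranked GSEA, supplying signed scores for all expressed genes, permuting gene sets, and choosing classic, unweighted scoring so that only rank matters.

Either way, she should see whether each candidate rests on a few abundant genes in its leading edge, the members that drive its score. Random sets of the same sizes provide another check, as almost none should reach a false discovery rate under 0.05.

Finally, preranking can exaggerate significance for co-regulated genes, which random sets cannot detect, and its overall advantage remains uncertain. The money should go first to pathways also supported by a correlation-aware competitive test such as camera.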